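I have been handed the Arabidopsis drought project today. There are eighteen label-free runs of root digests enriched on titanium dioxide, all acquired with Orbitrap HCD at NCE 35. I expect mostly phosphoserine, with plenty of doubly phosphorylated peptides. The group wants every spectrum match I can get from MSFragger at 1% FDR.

At that energy most phosphates fall off, so candidates that retain them offer me little evidence. I am tempted to search both variable modifications and labile offsets, but offsets alone should give roughly 15% more matches. The combination would only catch up near NCE 25.

I will therefore delete variable phosphorylation, turn on labile mode and enter 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with delta mass localization and a −18.01056 fragment remainder. My doubly phosphorylated peptides need only the summed offset. I will place sites afterward using PTMProphet's lability mode.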